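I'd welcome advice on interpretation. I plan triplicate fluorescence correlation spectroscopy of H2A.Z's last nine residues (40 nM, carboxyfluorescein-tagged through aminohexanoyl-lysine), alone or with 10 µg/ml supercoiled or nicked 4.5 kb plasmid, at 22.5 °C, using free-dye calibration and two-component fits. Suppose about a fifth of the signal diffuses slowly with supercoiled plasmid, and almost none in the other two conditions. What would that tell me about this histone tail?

I'll start with the amounts. At 10 µg/ml, the DNA is roughly 15 µM in base pairs but only 3.4 nM in plasmids, against 40 nM peptide. A fifth bound would be 8 nM, or two to three peptides per plasmid, so there is ample DNA to accommodate it.

That raises a question about brightness, because correlation amplitudes weight each particle by its brightness squared. Plasmids carrying several peptides count disproportionately. Assuming random loading and no quenching, a 20% slow amplitude would correspond to roughly 10% of the peptide bound. Quenching of fluorescein would push the estimate the other way. This could alter the bound fraction severalfold, but it cannot create a slow component without association.

Next I compare times. The free peptide should cross the focus in roughly tens of microseconds and the plasmid in several milliseconds, so they are easily resolved. Nicked plasmid diffuses somewhat more slowly than supercoiled and would be just as visible. However, a distinct plasmid-like component requires peptides to stay associated for roughly milliseconds. Much briefer contacts would mainly lengthen the fast diffusion time, so the nicked result doesn't exclude fleeting electrostatic binding by this lysine-rich sequence.

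Could the tag be responsible? Carboxyfluorescein is negatively charged and a poor DNA binder, and the linker is unlikely to recognize topology. Peptide aggregation is also a poor explanation, since it should appear alone or with the same amount of nicked DNA.

I would read this as evidence that the isolated, tagged H2A.Z tail binds supercoiled DNA preferentially over relaxed DNA in this buffer, without needing the rest of the histone. I'd report the fifth as a slow-component fraction, without converting it directly into a bound fraction or affinity. The experiment doesn't distinguish recognition of altered twist, DNA crossings or locally unwound sites, and it doesn't establish that the tail behaves this way within a nucleosome.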